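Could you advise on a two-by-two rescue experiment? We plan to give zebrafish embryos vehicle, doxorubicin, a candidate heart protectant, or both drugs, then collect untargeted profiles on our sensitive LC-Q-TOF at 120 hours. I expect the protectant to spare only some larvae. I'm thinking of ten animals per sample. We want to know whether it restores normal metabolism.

Keep the larvae separate and score each heart. Badly affected animals differ metabolically, so in a pool, full rescue of some would resemble partial rescue of all.

You may sacrifice little coverage, as one larva can produce about as many features passing quality control as ten. Experience differs across labs, so first try about five singles against five pools of ten siblings. If your key metabolites vanish or become too noisy, pool as few as necessary within each treatment and phenotype. If they remain reliable, run 8–12 scored individuals per arm.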